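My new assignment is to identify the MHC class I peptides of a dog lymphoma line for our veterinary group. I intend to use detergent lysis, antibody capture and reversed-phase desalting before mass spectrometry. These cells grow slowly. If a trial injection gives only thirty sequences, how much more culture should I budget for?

I shouldn't budget any yet. In human cell-line preparations, C18 carries over detergents and polymers that suppress peptide signal. Hydrophilic interaction cleanup on polyhydroxyethyl aspartamide (PHEA) roughly triples identifications from heavily contaminated samples. I'll assume that it helps with dog cells without counting on that factor.

I'll load a PHEA tip in 90% acetonitrile with 20 mM ammonium formate, pH 3, wash likewise, and elute in 50% acetonitrile with 0.2% acetic acid. I expect a run largely free of detergent peaks and polymer ladders. If they persist, I'll use a fresh tip before expanding the culture.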